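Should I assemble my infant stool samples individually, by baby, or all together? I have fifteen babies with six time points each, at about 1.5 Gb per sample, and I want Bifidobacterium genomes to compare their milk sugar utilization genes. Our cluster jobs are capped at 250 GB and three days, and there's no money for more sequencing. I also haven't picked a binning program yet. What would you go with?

I'd co-assemble by baby, giving fifteen assemblies of about 9 Gb each. Babies often keep the same strains for months, so pooling their time points adds coverage with limited strain mixing. Pooling everyone would blend closely related strains, scrambling the gene differences you want to compare, and would put more pressure on your job limits.

Trim with fastp, remove human reads, and run metaSPAdes as one job per baby. Infant communities are simple enough that these should fit within 250 GB and three days, with MEGAHIT as the fallback. Map each baby's six samples separately to that baby's assembly, keeping contigs of at least 1,500 bp.

For binning, I'd pick SemiBin2 and give it all six BAM files so it can use changes in abundance. If you have time, run MetaBAT2 as well and combine the results with DAS Tool. Keep genomes above 90% completeness and below 5% contamination in CheckM2, and classify them with GTDB-Tk. Dereplicate only within babies, or you'll discard the variation you're after.

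Individual assemblies are better when a baby changes strains or carries both Bifidobacterium longum subspecies, infantis and longum. If an abundant Bifidobacterium gives a fragmented or contaminated bin, assemble the sample where it dominates and keep the better genome. Your depth allows this, since a 2.5 Mb genome making up 5% of one sample gets about 30-fold coverage. You can check for strain replacement with inStrain.

Annotate with Bakta and dbCAN, and search against characterized milk oligosaccharide genes, including the transporters and the H1 cluster of B. longum subsp. infantis ATCC 15697. The main fucosidase families are GH29 and GH95, and the sialidases are GH33. Before calling any gene absent, search the unbinned contigs and map that baby's reads to reference copies, because these clusters can drop out of otherwise excellent bins. Confirm subspecies against reference genomes too, as a species label won't separate infantis from longum.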